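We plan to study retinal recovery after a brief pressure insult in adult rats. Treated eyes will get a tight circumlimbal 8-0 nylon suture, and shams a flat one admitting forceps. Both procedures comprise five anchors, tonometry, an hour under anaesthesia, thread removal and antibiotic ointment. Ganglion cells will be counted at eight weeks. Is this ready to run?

A sham so close to the treatment makes me ask whether it could cause the same damage and hide your effect. In optogenetic maze tests, for instance, light alone can abolish the preference that researchers hoped to disrupt through neural stimulation.

The corresponding danger with flat sutures is delayed hypertension, arriving within three to five weeks despite normal initial pressure. Shams that stay in therefore need visible slack and weekly validation. But that rise requires a loop around the eye, and yours comes out within the operation. During that hour a flat suture leaves pressure normal, and afterwards nothing remains to tighten. Run it as written, with the flat shams matched for anchors, anaesthesia and removal.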